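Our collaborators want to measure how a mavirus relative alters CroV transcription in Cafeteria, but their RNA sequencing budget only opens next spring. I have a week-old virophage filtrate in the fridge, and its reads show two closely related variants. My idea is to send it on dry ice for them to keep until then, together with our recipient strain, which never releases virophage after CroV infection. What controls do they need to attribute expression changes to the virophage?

They need uninfected, CroV-only and virophage-only cultures at each time point. However, those controls cannot rescue a dead inoculum, and dry ice may give them one. Such particles are said to lose infectivity on freezing, although supporting measurements are lacking. Comparing the growth of chilled and thawed samples with CroV would tell you.

Send cells carrying an integrated copy instead. This week, clear CroV with two passes at 0.22 µm and expose the recipient strain to graded doses of virophage alone. Subculture every other day for seven days. Pick the flask whose washed cells show 0.1–0.3 polymerase B copies per genome, clone at 0.3 cells per well, and cryopreserve the positives. Each clone will usually hold just one of your variants, so revive, induce and sequence before choosing.

In spring, your collaborators should grow the carrier, add CroV at a multiplicity of 0.01–0.1, and filter the lysate twice. One further round in the unmodified recipient, at multiplicities of 0.1 for CroV and no more than 0.01 for virophage, raises the low yield. They should refilter that harvest, keep it at 4 °C, and run the experiment within two weeks.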